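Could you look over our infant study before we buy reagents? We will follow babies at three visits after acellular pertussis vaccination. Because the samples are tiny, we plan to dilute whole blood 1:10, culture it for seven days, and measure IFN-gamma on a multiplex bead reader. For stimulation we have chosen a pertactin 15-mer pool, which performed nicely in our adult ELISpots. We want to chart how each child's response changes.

Reusing an ELISpot pool is customary, but over seven days in blood it may yield almost no IFN-gamma, probably because proteases destroy the peptides. A bead reader cannot recover cytokine that was never made. Stimulate with low-endotoxin recombinant pertactin at 5 µg/mL at every visit, and reserve the pool for overnight assays or isolated mononuclear cells. The evidence is early and varies between labs, so first run both formats overnight and for a week in known responders and unexposed controls. If the pool works only overnight, suspect the format.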